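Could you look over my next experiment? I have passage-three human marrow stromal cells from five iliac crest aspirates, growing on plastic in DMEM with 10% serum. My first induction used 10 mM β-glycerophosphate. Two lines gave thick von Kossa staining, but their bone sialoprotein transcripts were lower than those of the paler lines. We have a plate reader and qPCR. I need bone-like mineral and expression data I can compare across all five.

The most useful change is to give phosphate directly. Its release from β-glycerophosphate depends largely on alkaline phosphatase, differs among donors, speeds up with differentiation and restarts at each feed. Phosphate tends to lower bone sialoprotein transcripts, so your pattern could partly reflect unequal exposure.

1. Combine 0.3 M dibasic and monobasic sodium phosphate, about four parts to one, until the pH is 7.4. Filter-sterilize it.
2. Add one volume per hundred to low-glucose DMEM with 10% serum, leaving out β-glycerophosphate. This adds 3 mM, for about 4 mM total. Don't go to 10 mM, which worsens the mineral and suppresses collagen synthesis.
3. Include 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES. These are workable rather than optimized amounts.
4. Start with confluent cells on gelatin-coated plastic. Make medium weekly and feed twice a week for 28 days.
5. For qPCR, also induce each line without added phosphate, so you can see the supplement's own effect.
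6. Wash and fix the mineral wells using Tris-buffered saline, since phosphate buffers would contaminate the assay. Scrape into 1 M hydrochloric acid, leave for 48 hours at 37 °C, and spin down.
7. Assay calcium with o-cresolphthalein complexone and phosphate with malachite green. Report both and their molar ratio. Bone is about 1.63, and much lower values point to precipitation that staining and infrared can overlook. Protein-bound ions count too, so use X-ray diffraction to name the phase.

If you change medium, multiply total calcium by total phosphate. Precipitation becomes possible above roughly 5.5 mM², but matrix inhibitors tolerate some excess, and this recipe sits near 8.

Expect steadier exposure, though not necessarily better mineral than 3 mM β-glycerophosphate would give. The evidence is narrow and labs disagree, so measure phosphate in spent medium early and late, using your own serum.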